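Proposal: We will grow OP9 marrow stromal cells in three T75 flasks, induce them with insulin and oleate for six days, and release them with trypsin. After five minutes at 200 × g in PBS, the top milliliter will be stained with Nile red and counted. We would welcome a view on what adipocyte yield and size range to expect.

Review: Your count describes the flask, but it is made on one portion of a tube. Whenever recovery depends on a physical property, any target lacking that property leaves with the waste, and the total reads low. Water chemists meet this when extracting metal-bearing organic matter at a river's natural pH. Most of the molecules are charged, so they run through the collecting cartridge and take their metals along.

Here the property is buoyancy, and the waste is the pellet. Cultured human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells can yield floating adipocytes, but day-six OP9 may form no layer at all. Nobody knows why cultures differ. I would expect very few cells in your top milliliter, which you could mistake for failed induction.

Expect the pellet to hold every stage, about 7–40 µm across, including many cells above 35 µm. The evidence is qualitative, so I cannot promise a yield. Reserve a well-mixed, unspun aliquot, and inspect the pellet, supernatant and surface for nucleated, lipid-rich cells before discarding anything. Compare pellet counts and diameters with the aliquot, especially above 30 µm. Harvest and wash a floating layer if one forms, and otherwise purify by gentle size separation.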